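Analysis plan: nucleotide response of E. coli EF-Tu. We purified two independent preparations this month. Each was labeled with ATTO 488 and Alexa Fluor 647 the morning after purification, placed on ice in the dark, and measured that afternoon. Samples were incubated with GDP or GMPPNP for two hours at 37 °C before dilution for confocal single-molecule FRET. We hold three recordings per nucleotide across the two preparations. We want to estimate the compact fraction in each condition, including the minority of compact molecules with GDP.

We will fit the histograms in the usual way and interpret the high-FRET population as compact protein. That reading would need an extra check if the labeled samples had been frozen. Thawed EF-Tu carrying these dyes can unpredictably acquire a population at efficiency 0.9–1, which blends into the compact peak. Our protein went from labeling to ice to the microscope within a day, so it had no exposure to that cause. No storage comparison or relabeling is needed.

We will select doubly labeled molecules and apply the standard background, leakage, direct excitation and detection corrections. We will then fit open and compact components and compare their positions with E = 1/[1 + (R/R₀)⁶], using R₀ = 53 Å and the expected dye distances. Bursts above 0.9 will stay in the analysis, because the compact peak extends into that range.

For each recording, the compact fraction will be the compact area divided by the combined area. We will report its mean and spread for each nucleotide and confirm that GMPPNP raises it in both preparations.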